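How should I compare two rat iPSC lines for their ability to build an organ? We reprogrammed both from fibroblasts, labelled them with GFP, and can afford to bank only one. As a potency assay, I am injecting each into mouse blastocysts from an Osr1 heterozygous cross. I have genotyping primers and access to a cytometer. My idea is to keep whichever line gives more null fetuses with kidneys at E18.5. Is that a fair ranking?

Counting kidneys near term is customary, but it could give your better line a score of zero. Rescue takes roughly 30–40% rat cells in the tail, and such embryos apparently die by about E14.5.

Dissect at E13.5, genotype the hosts, and run dissociated tails through the cytometer. For each line, plot kidney number in nulls against the GFP-positive percentage. A line that never reaches that range remains untested for kidney formation. The cutoff rests on little evidence, so locate it on your own plots. To compare later differentiation, grow the kidneys in organ culture.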